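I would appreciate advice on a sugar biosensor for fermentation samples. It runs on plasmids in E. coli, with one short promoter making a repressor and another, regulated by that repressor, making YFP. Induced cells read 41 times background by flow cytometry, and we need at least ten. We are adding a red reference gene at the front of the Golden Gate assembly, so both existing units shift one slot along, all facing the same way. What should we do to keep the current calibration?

A short promoter's output depends partly on the DNA just upstream of its -35 box, because RNA polymerase binds there too. Shifting slots puts a new four-base scar in that region, which can change expression more than tenfold. Your repressor level and your YFP output could both move, so reusing the calibration is unsafe.

Start with the margin. An f-fold loss leaves 1 + (B - 1)/f times background. With B = 41 and a tenfold allowance, you would have five, half of what you need.

Your cheapest option is to add the red gene last, so that both sensor promoters keep their junctions. If that is impossible, proceed as follows.

1. Measure each promoter with a fluorescent reporter behind its old and proposed junctions. Take the old level as the target and use the worst context for the library.
2. Place 36 random bases between scar and promoter. Run inverse PCR with two 5'-phosphorylated primers bearing 18 degenerate bases each, digest with DpnI, and ligate the blunt ends. Resist ordering a single spacer designed to be inactive, since such spacers still give variable expression.
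3. Read about two 96-well plates of clones per promoter, comparing geometric means with the reference. Read the regulated promoter with and without sugar, with its repressor present.
4. Retest and sequence clones that match the target. If none do, change the promoter or ribosome binding site.
5. Keep each spacer attached to its promoter from then on, using distinct spacers for repeated promoters to limit recombination. Consider insulating both promoters even if one seems insensitive, since that can improve a circuit.
6. Change the junctions or unit order, and confirm that expression and induction ratio hold.

Only a few promoters have been validated this way, and polymerase can contact DNA beyond the spacer, so repeat the dose response on the finished sensor.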